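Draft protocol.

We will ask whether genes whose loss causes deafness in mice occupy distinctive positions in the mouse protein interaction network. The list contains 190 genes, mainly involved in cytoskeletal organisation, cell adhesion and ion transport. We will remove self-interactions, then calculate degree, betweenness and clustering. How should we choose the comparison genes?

Comments. Selecting on one property has also selected a few kinds of gene. When such a passenger trait influences a score, its effect gets assigned to the property under study. In Arabidopsis with a fungal wilt, the least stunted families can carry the most fungus, probably because development speed is tied to both measurements.

Here the passenger is function. If these processes are densely connected, deafness genes will look special for that alone, and sparse ones would push the other way. This is established for human disease genes and worth suspecting in mice. Degree matching won't address it, so test against non-deafness sets with the same functional composition. A gap due to composition should shrink.

1. Select several dozen broad process terms, adjusting the size threshold for mouse and omitting electronic and interaction-derived annotations.
2. Keep annotated network genes, and draw an equally large control set, excluding deafness and related disease genes.
3. Because each gene brings multiple terms, match by random swaps, accepting only reductions in the summed squared count differences, until these plateau.
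4. Repeat independently for 1,000 sets, check that they aren't nearly identical, and report unmatched comparisons alongside.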